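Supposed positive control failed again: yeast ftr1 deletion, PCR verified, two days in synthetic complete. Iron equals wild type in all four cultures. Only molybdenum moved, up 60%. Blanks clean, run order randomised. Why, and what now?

Your control may well have worked. In iron-sufficient synthetic medium, an ftr1 deletion can show high molybdenum with normal total iron. Synthetic complete contains about 1 µM iron and acidifies as cells grow, keeping it soluble for low-affinity uptake through Fet4. Two days also puts you well past log phase, giving the mutant time to catch up. Less likely, iron stuck to the cells is masking a difference, which clean blanks wouldn't reveal.

Why poor iron uptake raises molybdenum is unknown, and it may not hold in other conditions. Before using it as your readout, check that iron limitation raises it in wild type and whether extra iron lowers it in the mutant. Record culture pH and test glycerol growth with and without extra iron, since petites also accumulate molybdenum.

To see a drop in iron itself, pregrow both strains in synthetic complete, then dilute into medium with 0, 20 or 80 µM of the iron chelator BPS. Harvest at OD 0.5 to 1 after at least four doublings, using the highest dose at which the mutant still grows. Wash twice with cold 1 mM EDTA and once with ultrapure water. Submit unused medium too, in case it holds more iron than the recipe says.

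Alongside, spot both strains on plates with 80 µM BPS, where the mutant should grow much worse. If it doesn't, check that the ORF is really absent, since junction PCR can miss a retained copy.

If you just need a positive control in ordinary medium, use a pmr1 deletion and look for high manganese.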